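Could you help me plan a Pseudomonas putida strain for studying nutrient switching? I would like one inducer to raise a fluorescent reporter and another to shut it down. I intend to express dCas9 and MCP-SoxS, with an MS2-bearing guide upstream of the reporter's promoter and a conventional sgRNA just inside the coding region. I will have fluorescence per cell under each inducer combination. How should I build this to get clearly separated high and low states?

Each fluorescence reading will reflect two guides working through the same dCas9, and their effects need not be independent. In E. coli plasmid reporters, inducing a conventional sgRNA sharply cuts MS2-driven activation even when it has nothing to bind. When both guides address one gene, the high state is very weak before that sgRNA is even induced. Results differ between labs, and the evidence comes from one E. coli strain, so P. putida needs its own test.

1. Give the shutdown guide the same MS2 scaffold as the activator. In E. coli this restores activation, and a guide bound downstream of the promoter still represses despite recruiting SoxS.
2. Build a companion reporter lacking the shutdown site.
3. Read both strains with no inducer, each inducer and both.
4. Confirm that shutdown induction leaves the companion's activation intact, and that both strains activate similarly without it.
5. Measure your low state, since the scaffolded guide may not repress as strongly as a conventional one.

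Build the matched pair first, and adopt it if it passes.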